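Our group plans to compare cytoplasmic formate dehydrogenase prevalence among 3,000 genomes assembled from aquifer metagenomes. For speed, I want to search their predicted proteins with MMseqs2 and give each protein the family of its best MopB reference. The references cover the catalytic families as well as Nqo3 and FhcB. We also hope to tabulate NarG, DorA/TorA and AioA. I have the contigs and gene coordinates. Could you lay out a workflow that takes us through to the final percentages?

Build the workflow around checking each hit for its family's metal ligand. In BLASTX searches of prokaryotic genomes, apparent Nqo3/NuoG subunits can be counted as formate dehydrogenase even with Nqo3 among the references. The evidence is thin and the rate unsettled. With MMseqs2, treat this as a risk to measure, since no overall similarity score guarantees a required residue. The steps below are practical, although their gain in accuracy is not established.

1. Run your search, taking 30% identity and 70% coverage as starting cutoffs. Predicted proteins may stop at a selenocysteine codon, so also search the contigs with BLASTX at those cutoffs and translate the hits. Merge the results by locus.

2. Align every hit with references from its assigned family, regardless of score. Use a characterized member to locate the ligand column, and have a script extract that position.

3. Set aside sequences that are incomplete between the N-terminal iron-sulfur cluster, where the family has one, and the ligand. Record them as unresolved.

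4. For formate dehydrogenase, tally cysteine or selenocysteine, counting an in-frame UGA as candidate selenocysteine.

5. Judge the other families by their own ligands. NarG uses aspartate, DorA/TorA uses serine, and AioA has no protein ligand, so requiring cysteine would discard real enzymes.

6. If nearly all formate dehydrogenase hits have the ligand, drop the exceptions and go to the last step. If many lack it, inspect the neighboring genes of a few dozen.

7. Where those neighbors are formate dehydrogenase partners or selenocysteine machinery, recheck translation and alignment before excluding the hit.

8. Where they are nuo or fhc genes, exclude the hit. Try more diverse references for those relatives as the first remedy, then repeat the search and ligand tally to see whether it helped.

9. For each family, divide the number of genomes with at least one accepted hit by the number searched. Report those percentages, with the unresolved cases alongside.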